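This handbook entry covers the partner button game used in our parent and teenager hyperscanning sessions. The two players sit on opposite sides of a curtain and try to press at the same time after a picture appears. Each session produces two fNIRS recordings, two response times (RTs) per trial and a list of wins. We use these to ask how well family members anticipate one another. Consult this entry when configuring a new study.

1. Decide whether the study is an exact replication. If so, keep the conventional margin, (RT1 + RT2)/8, and report the frequency of racing. Otherwise replace it, because two players who merely react at top speed can meet it on most trials.

2. Record RTs in seconds from picture onset. The constants below assume that unit.

3. Calculate A = (exp(RT) − 1)/2.5 for RTs below 1.6 s, and A = RT for the rest. This is the essential change. It roughly halves the margin for quick reactions, with no perceptible cutoff.

4. Score a win when |RT1 − RT2| < (A1 + A2)/8. Use the original times for the gap, because shrinking both sides defeats the penalty.

5. Tell families to aim for the same moment, to plan their speed each round, and to expect more difficulty when they respond fast. Keep the formula and breakpoint from them, so that they have no ready-made target time.

6. Give 5 s for planning and 6 s for responding, which leaves room for deliberate presses. Penalize false starts and omissions to discourage both.

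7. Pilot with racing pairs and coordinating pairs. The evidence is slight and differs among labs, so confirm the benefit locally. If racers win as often, reduce the fast margins further, keeping the pieces nearly joined.

8. Review RT distributions, raw gaps and wins run by run. Performance changes with time, and slowing down can add wins without improving synchrony.

9. Pair parents with teenagers from other sessions and rescore their RTs. Real families should beat these pairs, who had no chance to interact.

10. Subtract the artificial pairs' coherence to reduce common task effects. Choose the band from the average spectrum of all conditions, because lengthening trials shifts the task frequency. The penalty is not known to boost coherence.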